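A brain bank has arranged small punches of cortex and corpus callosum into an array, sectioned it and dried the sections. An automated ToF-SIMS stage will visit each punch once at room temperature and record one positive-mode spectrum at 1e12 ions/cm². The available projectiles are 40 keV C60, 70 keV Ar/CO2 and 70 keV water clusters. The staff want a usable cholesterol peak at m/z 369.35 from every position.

Begin with the number of impacts. A dose D over an area A delivers D × A projectiles. Suppose each ejects S cholesterol molecules, a fraction P becomes charged, a fraction F of those ends up at m/z 369.35, and a fraction T is detected. Then

counts = D × A × S × P × F × T.

Nothing here depends on whether the area is an image pixel or a punch. With dose, area and detection fixed, the best beam has the largest product S × P × F. Choosing by gentleness considers F alone.

Now consider energy per mass. C60 carries 40,000 / 720, or about 56 eV/u. An Ar/CO2 cluster with 6,000 constituents carries about 0.3 eV/u, close to the roughly 0.2 eV/u below which yields fall away. C60 thus sacrifices F but can recover more elsewhere, and on dried brain it gives the larger peak. Greater S is a plausible but unproven explanation.

Water clusters are gentle and also raise P. This matters most for cortical punches, where Ar/CO2 can give almost nothing and C60 ranges from excellent to nearly blind depending on the lab. Water is therefore the starting beam.

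Since energy per mass is E / (n × m), for n constituents of mass m, the required size is n = E / (target × m). A target of 0.20 eV/u gives 70,000 / (0.20 × 18), or roughly 20,000 water molecules.

The separate factors are unknown, but rearranging the first equation makes their product measurable:

yield = counts / (D × A).

On a spare array section, measure about five fresh areas per tissue type with each beam at equal dose, and average the yields. Keep water unless another beam does better in cortex too. This check matters because the rankings rest on little replication.

Finally, P depends on polarity and chemical surroundings. Water leads in negative mode and on pure films, but neither fact settles its positive-mode standing against C60 in these punches.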